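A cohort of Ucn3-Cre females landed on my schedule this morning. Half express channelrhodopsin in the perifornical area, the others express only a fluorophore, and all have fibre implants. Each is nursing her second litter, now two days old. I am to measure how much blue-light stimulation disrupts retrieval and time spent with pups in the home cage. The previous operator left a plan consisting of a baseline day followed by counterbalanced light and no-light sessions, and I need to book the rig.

My first question is whether the baseline could change what I am trying to measure. That can happen in pup-naive virgins, where one unstimulated encounter can establish parenting that activation of these neurons no longer overrides. With such animals I would withhold pups until testing and run ON, OFF, ON.

These females, though, are nursing their second litters. Their parenting is already established and they practise it all day. There is no first encounter to protect, and a few more minutes with pups will add little experience. The inherited plan is appropriate, so I will book it as written.

1. I will habituate each mother to the room and tether, so that handling does not itself disrupt care.
2. I will record the unstimulated baseline and check that retrieval is reliable.
3. Within each virus group, I will randomly assign half to ON then OFF and half to OFF then ON. Sessions will be a day apart at matched postpartum ages, with identical light delivery in controls.
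4. For each test, I will briefly remove the litter and keep it warm, place two pups opposite the nest, and film for five minutes from first snout contact. I will stop immediately for any bite and return the litter promptly afterwards.
5. I will score pups retrieved, retrieval latency, time in the nest with pups and investigation bout length, blind to group. Mothers that fail to retrieve will stay in with censored latencies.
6. I will test the group-by-light interaction, accounting for repeated measurements and session order. The effect I want is the ON versus OFF difference beyond that seen in controls.

Afterwards I will check locomotion, expression and fibre placement, and compare OFF sessions between orders for lingering suppression. If stimulation does little, I will report that for experienced mothers, without extending the conclusion to virgins.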